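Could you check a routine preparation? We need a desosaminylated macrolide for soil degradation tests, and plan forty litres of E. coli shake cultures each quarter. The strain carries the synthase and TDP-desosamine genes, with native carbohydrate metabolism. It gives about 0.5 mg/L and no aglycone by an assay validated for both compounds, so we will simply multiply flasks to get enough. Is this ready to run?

Contaminating aglycone would be most people's concern, but your validated assay answers that. What catches my eye is an added activity that relies on something the cell already uses. When two systems live off one pool, either can go short. An overexpressed receptor in the developing fly wing can lower the very signal it should raise, probably by taking a partner from a native receptor.

In your cells, the host's sugar pathways and the desosamine pathway all need TDP-4-keto-6-deoxyglucose. There is also something the fly couldn't tell you: installing the sugar genes can cut polyketide output thirtyfold or more without any aglycone appearing. The reason is unresolved. You would get your compound, but might be growing forty litres where four would do.

Complete glycosylation leaves open a large gain from sugar supply, so run one small experiment first. Grow your strain beside a matched one lacking the sugar genes, three cultures each, and compare total molar macrolide. If they are close, go ahead. If yours makes far less, knock out whichever of rmlC, wecDE and vioAB it carries, leaving rmlA and rmlB intact. Assay the new strain with an extra tenfold dilution, and set the culture volume from that titre.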